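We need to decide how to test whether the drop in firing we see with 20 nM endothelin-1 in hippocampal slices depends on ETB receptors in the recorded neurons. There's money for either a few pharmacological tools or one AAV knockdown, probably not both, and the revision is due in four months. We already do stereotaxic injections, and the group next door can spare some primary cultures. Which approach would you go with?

I'd go with the AAV knockdown, but check your dose this week. At 20 nM, endothelin-1 can constrict slice vessels and disturb recordings, mimicking inhibition. Repeat at about 200 pM, watching a nearby vessel and series resistance since the hippocampal threshold is uncertain, and go lower if either changes. If the effect disappears, try vessel-free cultures before spending anything.

Astrocytes and vessels also express ETB, so bath antagonists can't tell you whether the receptors that matter are on the recorded neuron.

If the effect holds, order a fluorescently tagged, miR-based Ednrb shRNA under the synapsin promoter, with a scrambled control. Allow roughly a month for production, two weeks for qPCR validation in the neighbors' cultures, and three to four weeks for expression, overlapping the last two. Inject for sparse labeling, then compare labeled cells with unlabeled neighbors and scrambled controls at the low dose. Losing the response only in knockdown cells answers the question.

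Pharmacology is better if the reviewer only wants the receptor subtype, or virus can't arrive within six weeks. Then use BQ-788 against BQ-123, each around 1 µM, with antagonist-only controls, and soften the claim about location.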